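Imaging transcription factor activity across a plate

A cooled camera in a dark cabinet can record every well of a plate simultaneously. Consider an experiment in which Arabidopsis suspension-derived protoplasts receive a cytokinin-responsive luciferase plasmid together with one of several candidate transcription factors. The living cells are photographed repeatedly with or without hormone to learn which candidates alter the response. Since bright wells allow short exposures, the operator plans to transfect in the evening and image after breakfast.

The most consequential setting is the delay between transfection and treatment. Cells make luciferase without hormone, and a night's accumulation probably masks what they make afterward. The camera sees background B plus induced signal S, giving a fold change of 1 + S/B. Most of the apparent induction can therefore disappear while endogenous genes stay responsive. Neither changing the exposure nor dividing by the first frame brings it back, so imaging should start on the day of transfection.

1. Transfect in the morning. Equalize total DNA with empty vector, since extra plasmid depresses reporter output. Include a reporter-only sample and a type-B response regulator as a positive control, which may also increase background.
2. Count time from the final wash, and incubate at around 25°C.
3. At hour six, distribute each transfection into at least four hormone wells and four mock wells. Add D-luciferin to a final 200 µM.
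4. Immediately begin taking a frame every 5 minutes for an hour, using a fixed exposure that leaves room below saturation.
5. At hour seven, add trans-zeatin to a final 1 µM, or mock solution. Resume imaging at once and continue for up to 10 hours. Fast promoters peak after roughly 1 to 2 hours.
6. Extract each well's intensity, subtract the camera's dark signal, and confirm that paired wells matched before dosing.
7. Calculate the area under each curve after dosing. For every candidate, report AUC(hormone)/AUC(mock) and AUC(hormone) − AUC(mock).

The six-hour figure derives from just one suspension culture. With a new line or promoter, set rests of about 4, 6 and 8 hours beside an overnight rest, and select the best separation relative to replicate noise. Repeat that check for mesophyll cells, other stimuli or destabilized luciferase. If wells are brilliant but hardly inducible, shorten the rest first, and use qPCR of a native target to tell a hidden response from an absent one.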